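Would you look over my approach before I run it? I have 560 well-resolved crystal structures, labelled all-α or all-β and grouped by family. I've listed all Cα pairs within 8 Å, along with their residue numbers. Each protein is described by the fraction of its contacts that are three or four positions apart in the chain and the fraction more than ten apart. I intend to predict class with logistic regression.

Your plan is reasonable, and you can keep 8 Å. That distance causes trouble when a contact network is reduced to mean degree and mean clustering. Helices and sheets both become rich in triangles, so those averages overlap. Anyone using them should explore tighter distances, particularly around 5.5 Å, before giving up on them.

Your descriptors instead record where contact partners sit along the chain. Helices contribute repeated contacts three and four positions apart, which 8 Å captures. In an extended strand, those same pairs generally lie beyond 8 Å, and many contacts come from other strands farther away in sequence. Extra triangles do not erase that contrast, so there is no reason to hunt for a narrow distance window.

Calculate the two fractions from your existing lists, treating immediate chain neighbours the same way throughout. Split the proteins by family so that close relatives cannot appear on both sides, and fit the regression on the training portion. Then report the proportion correctly assigned in the test portion separately for each class.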